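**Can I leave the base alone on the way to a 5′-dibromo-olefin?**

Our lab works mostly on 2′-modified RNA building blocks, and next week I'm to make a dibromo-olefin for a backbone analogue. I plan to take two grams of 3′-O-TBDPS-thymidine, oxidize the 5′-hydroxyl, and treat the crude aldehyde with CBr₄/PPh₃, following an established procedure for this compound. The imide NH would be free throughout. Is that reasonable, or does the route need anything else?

Go ahead with your procedure and leave the base unprotected. This sequence does cause trouble with unprotected 2′-O-methyluridine and 2′-deoxy-2′-fluorouridine, which give extremely low yields and a highly polar compound that further heating won't convert. For those two, you would benzoylate N3 before freeing the 5′-hydroxyl. Your nucleoside is thymidine, however, which can go through oxidation and CBr₄/PPh₃ olefination with its NH free. Adding a benzoyl and later removing it would cost two unnecessary steps. Dry the aldehyde well, use dry solvent, and run the olefination as written.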